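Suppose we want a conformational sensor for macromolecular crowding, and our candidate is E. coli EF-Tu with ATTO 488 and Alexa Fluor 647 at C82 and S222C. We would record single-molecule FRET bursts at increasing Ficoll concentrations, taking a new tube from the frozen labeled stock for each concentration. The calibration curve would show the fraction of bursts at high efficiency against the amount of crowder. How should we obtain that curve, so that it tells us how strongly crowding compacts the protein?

Each point on this curve comes from a separately thawed tube, and that matters because of how bursts are counted.

Efficiency follows E = 1/[1 + (r/R₀)⁶], where r is the dye separation and R₀ is the Förster radius. Anything that brings the dyes close gives high E. Freezing and thawing this protein appears, from casual observation only, to add molecules at about 0.9 to 1 on unpredictable occasions, even after flash-freezing in glycerol.

Let those molecules make up a fraction a, and let c be the truly closed fraction of the remainder. If both fall in our counting window, we observe

h = a + (1 − a)c.

One measurement cannot give both unknowns. Since a may differ between tubes, neither a constant subtraction nor longer acquisition fixes the curve.

We therefore need samples in which a is negligible, and a condition that exposes it. GDP without crowder serves, because nonphosphorylated EF-Tu is then mostly open and c is small. Freshly labeled, never-frozen protein supplies the baseline, which should show no distinct population above about 0.9.

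Build the curve from fresh protein. Admit a thawed tube only if its crowder-free GDP histogram reproduces that baseline, and otherwise label again.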